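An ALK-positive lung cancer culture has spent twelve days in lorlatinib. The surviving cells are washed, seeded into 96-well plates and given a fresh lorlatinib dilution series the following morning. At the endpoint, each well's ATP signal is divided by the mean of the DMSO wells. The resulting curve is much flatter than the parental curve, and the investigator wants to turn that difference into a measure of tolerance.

Start with what each well measures. Let U be the signal these cells would give with ALK active, and T their signal at a saturating dose. The desired viability is V = T/U.

Washing changes the medium, but it may leave ALK inhibited. If this lowers the DMSO signal by a fraction b, then:

V_observed = T/[U(1 − b)] = V/(1 − b)

With hypothetical values of V = 0.4 and b = 0.2, the plate reads 0.5 and overstates tolerance. Growth-rate correction inherits the same compromised control.

The plate alone cannot separate V from b, so ALK activity needs its own measurement. Blot phospho/total ALK, r, on days 0, 1, 3, 7 and 15 after washing, and at dosing and readout. Scaling between continuously treated and parental cells gives:

Recovery = (r_washed − r_treated)/(r_parental − r_treated)

This checks the control, although it does not estimate b, whose real size is unestablished.

Because tolerance also reverses off drug, rechallenge at the earliest recovery, alongside parental, freshly washed and continuously treated cells. Report change from time-zero counts too, since that does not depend on the DMSO wells.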